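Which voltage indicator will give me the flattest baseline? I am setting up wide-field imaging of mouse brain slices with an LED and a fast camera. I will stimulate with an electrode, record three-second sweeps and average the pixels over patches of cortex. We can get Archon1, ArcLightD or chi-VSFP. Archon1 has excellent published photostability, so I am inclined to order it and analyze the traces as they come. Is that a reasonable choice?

Best answer: That reputation comes from single cells under strong red lasers and does not predict drift in LED-lit tissue. Your patches include everything that fluoresces, and weakly excited Archon1 could be your dimmest, fastest-fading option. Expect to lose several percent per sweep, roughly twice as much as with ArcLightD and several times as much as with chi-VSFP. Fading autofluorescence is a possible, untested cause. The evidence is thin, so before committing, record unstimulated sweeps with each candidate at your intended illumination and duration. Compare 100 × (F_start − F_end) / F_start on the unfiltered traces.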